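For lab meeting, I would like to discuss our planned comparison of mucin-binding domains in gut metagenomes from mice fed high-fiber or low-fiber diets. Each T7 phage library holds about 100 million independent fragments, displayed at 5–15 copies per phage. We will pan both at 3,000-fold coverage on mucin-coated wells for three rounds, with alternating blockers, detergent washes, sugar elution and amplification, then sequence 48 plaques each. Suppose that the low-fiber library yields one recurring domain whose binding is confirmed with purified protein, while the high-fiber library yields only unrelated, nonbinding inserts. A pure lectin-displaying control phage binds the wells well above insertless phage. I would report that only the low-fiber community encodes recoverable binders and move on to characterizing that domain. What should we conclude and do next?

The confirmed domain is a real finding, because purified protein binds without help from the phage. The comparison depends on something less secure, namely whether a binder in the high-fiber library would have reached your 48 plaques.

Undersampling of the input seems unlikely, since an average clone starts with 3,000 copies. Bad coating would have defeated both the control phage and the low-fiber selection. Alternating blockers should suppress blocker binders, and multivalent display helps weak lectins in both libraries. Sugar elution restricts the specificities you recover, but that fits a claim limited to recoverable binders.

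However, diet also changes the abundance of each source organism and the other clones against which a binder must compete. A high-fiber community is often more diverse, so an equally good binder could start rarer. Suppose it begins at one in 100 million and gains a hundredfold per round. After three rounds it makes up about 1% of the pool, and 48 plaques would miss it roughly 60% of the time. A domain starting a hundred times more abundant would recur readily. Those enrichment figures are illustrative, but they show how your exact result could arise with binders in both communities. Faster-growing nonbinders could widen the gap during amplification.

Your pure lectin phage does not exclude this. It shows that the wells capture phage, without testing whether a rare clone survives washing, elution and regrowth among competitors. Unrelated, nonbinding inserts are just what an unfinished selection would give. The low-fiber success offers some reassurance, but you do not know how common that clone was initially.

I would tell the meeting that one mucin-binding domain was recovered from the low-fiber library and that the high-fiber result is inconclusive. Start characterizing the domain, and meanwhile spike the lectin phage into an aliquot of each library at one in 100 million, run the same three rounds, and score 48 plaques. If it fails to emerge, the negative says little. If it dominates both, you can reasonably report that the high-fiber library lacks binders that perform as well as that control.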